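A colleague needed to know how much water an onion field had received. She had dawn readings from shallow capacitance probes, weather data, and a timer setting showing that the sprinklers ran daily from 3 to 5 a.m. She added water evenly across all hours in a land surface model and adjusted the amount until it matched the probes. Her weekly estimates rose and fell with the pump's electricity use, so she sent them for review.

Refit the amounts with the model watering only from 3 to 5 a.m. Pulses can keep modeled soil wetter on average than equal water spread evenly, so her fit probably compensated with water nobody applied. Just 0.01 cm³/cm³ can shift the estimate by 20% or more, and hers could be about half too high while tracking electricity beautifully. Evidence varies between labs, so she should check by simulating both schedules with equal water. The dawn moisture gap, divided by the moisture gained per added millimeter, approximates her excess.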